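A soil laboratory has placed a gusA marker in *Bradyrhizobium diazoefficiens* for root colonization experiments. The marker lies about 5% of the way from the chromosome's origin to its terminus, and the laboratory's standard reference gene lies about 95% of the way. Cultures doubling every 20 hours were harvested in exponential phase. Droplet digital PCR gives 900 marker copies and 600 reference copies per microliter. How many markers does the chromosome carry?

The usual approach divides 900 by 600 and reads 1.5 as copies per chromosome. This assumes that all single-copy loci are equally abundant, which fails while chromosomes are being replicated.

Let τ be the doubling time, C the replication time, and x a locus's fractional distance from origin to terminus. In steady growth, the number of origins rises as N(t) = N₀ × 2^(t/τ).

A fork reaches position x after a delay of Cx. The abundance of that locus therefore equals the abundance that origins had Cx earlier:

N_x(t) = N(t) × 2^(−Cx/τ).

For n inserted copies at one site, dividing gives:

marker/reference = n × 2^[(C/τ)(x_reference − x_marker)].

Here the positional difference is 0.9, so n = 1 yields 1.5 if C is about 13 hours. A long τ removes the bias only if C stays short, and borrowing another organism's fork speed simply assumes that it does.

We cannot solve one equation for both n and C. We can, however, shrink the positional difference almost to zero, leaving a ratio of n whatever the fork speed. The procedure follows.

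1. Select a single-copy neighbor within about 10 kb of gusA, outside the homology arms and absent from the vector.
2. Duplex the two assays. Random partitioning makes the negative fraction e^(−λ), so λ = −ln(negative/total). Report λ_marker/λ_neighbor.
3. Measure native insertion site/neighbor in replicate wild-type cultures at the same stage. Here n is known to be one, which gives the baseline and scatter.
4. Measure neighbor/standard reference in both strains to obtain the positional factor. Divide the original 1.5 by the factor from its own extract, because harvests may vary.
5. Investigate backbone or extra insertions if the result reproducibly exceeds baseline, and verify the locus by spanning PCR or sequencing.

The value of C above is only an illustration. Slow replication is an inference, whereas the wild-type ratio measures the bias directly.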